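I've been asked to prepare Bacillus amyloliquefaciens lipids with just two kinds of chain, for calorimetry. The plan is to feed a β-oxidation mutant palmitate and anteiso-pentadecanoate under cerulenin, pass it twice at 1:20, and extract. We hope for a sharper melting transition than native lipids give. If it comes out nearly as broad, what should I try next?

I'd be tempted to change the feed, but I would only have calculated that the old mixture was gone. A calculation like that ignores anything made after the inhibitor goes in, so it errs toward purity. B. subtilis in heavy water takes five to eight passages to clear and adapt, instead of the predicted two. Residual synthesis is only a guess at why, and my species may differ. Still, leftover chains could broaden the transition, and I'd be discarding a feed that never had a fair trial.

So I'll keep the mixture and extend the series, with methyl ester GC/MS at each passage. A flask with cerulenin and no fatty acids will run beside it, and if that grows, or native peaks plateau, I'll retitrate the drug. I'll return to the calorimeter when the chains I never fed have vanished from the trace.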